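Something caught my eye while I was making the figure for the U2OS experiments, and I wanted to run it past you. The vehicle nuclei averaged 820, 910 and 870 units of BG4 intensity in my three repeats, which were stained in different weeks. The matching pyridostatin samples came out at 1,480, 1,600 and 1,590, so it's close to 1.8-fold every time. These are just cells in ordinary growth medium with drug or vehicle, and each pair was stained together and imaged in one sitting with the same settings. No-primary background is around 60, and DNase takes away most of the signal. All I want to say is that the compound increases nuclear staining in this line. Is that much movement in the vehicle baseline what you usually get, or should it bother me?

That shouldn't bother you at all. Your vehicle values vary by about 5%, which is very good for immunofluorescence done in different weeks. The paired increases are 1.80, 1.76 and 1.83-fold, far beyond that drift, and your controls show low background and a largely DNA-dependent signal.

For the figure, plot the three pairs of means with a line joining each pair, so readers can see the consistency. If you want a P value, use a paired t test on the log-transformed means, with n = 3 experiments. You can comfortably write, "Pyridostatin increased nuclear BG4 staining in U2OS cells approximately 1.8-fold in three independent experiments."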